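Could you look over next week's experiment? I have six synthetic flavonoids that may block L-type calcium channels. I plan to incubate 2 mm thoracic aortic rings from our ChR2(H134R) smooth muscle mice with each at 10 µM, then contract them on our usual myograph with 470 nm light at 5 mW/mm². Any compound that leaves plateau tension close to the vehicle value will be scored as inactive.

Driving rings to full force is customary with KCl, but at 5 mW/mm² they contract almost completely despite L-type block. You could score all six as inactive even if they work.

Turn the light down to 0.05 mW/mm² at the ring, and keep it under 0.1. You will get roughly one third of full force, which nifedipine can abolish. Check that the flavonoids survive the illumination, and follow up hits with calcium current recordings. Run next week's comparison on fresh rings at this lower setting, adding a 1 µM nifedipine group as your positive control.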